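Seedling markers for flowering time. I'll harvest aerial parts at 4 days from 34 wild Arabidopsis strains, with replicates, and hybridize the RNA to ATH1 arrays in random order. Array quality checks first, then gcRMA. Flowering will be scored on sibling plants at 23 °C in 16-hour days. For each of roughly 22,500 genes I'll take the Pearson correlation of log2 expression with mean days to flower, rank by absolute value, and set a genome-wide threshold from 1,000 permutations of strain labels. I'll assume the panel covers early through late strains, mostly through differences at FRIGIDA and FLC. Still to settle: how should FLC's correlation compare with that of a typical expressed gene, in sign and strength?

Pearson correlation measures how closely flowering time follows a straight line against log2 expression. FLC represses FT and SOC1, and active FRIGIDA raises FLC from early in development, so unvernalized 4-day seedlings already carry the differences that later delay flowering.

Could the scale or a few extreme strains decide FLC's standing? That would matter if nearly all strains were alike and one or two supplied the spread. Here they run from early to late, largely through FLC itself, and the log transform compresses its wide expression range. Using Spearman correlation might shuffle the top few genes, but would not reverse FLC's sign or make it ordinary.

FLC should correlate positively and strongly, with higher expression in later strains, at very roughly r = 0.6 to 0.85. A typical gene will sit near zero with either sign, since chance scatter with 34 strains is about ±0.17. Expect FLC at or near the top of the ranking, with a good chance of clearing the genome-wide threshold, which should be roughly 0.7.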